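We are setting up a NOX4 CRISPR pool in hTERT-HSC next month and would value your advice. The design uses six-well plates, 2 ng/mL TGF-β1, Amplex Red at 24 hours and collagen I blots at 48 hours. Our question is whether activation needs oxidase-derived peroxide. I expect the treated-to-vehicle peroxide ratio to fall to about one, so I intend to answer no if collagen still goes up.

Add NOX1 and scrambled siRNA arms to both your pool and its control, and verify the knockdown by blot. With NOX4 edited out, these cells lose the stimulated peroxide rise, but their resting output is higher and NOX1 supports collagen induction without extra expression. Your ratio would miss both facts, so compare H₂O₂ per mg protein per hour instead. Because results vary from lab to lab, let these arms show what your pool does. If induction fails only when both oxidases are depleted, answer that it needs them and that they are redundant.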